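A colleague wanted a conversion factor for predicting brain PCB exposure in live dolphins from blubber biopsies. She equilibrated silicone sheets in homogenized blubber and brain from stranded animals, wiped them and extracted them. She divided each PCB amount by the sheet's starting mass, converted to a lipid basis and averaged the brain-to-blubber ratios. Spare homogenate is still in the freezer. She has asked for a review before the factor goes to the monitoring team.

The factor is probably too low. Silicone absorbs lipid that wiping cannot remove, and PCBs in that lipid enter the extract. The error does not cancel in a ratio, because uptake can differ twofold or more between organs. Blubber may read about a quarter too high, and brain less than a tenth.

Adjusting by tissue fat content would not repair this, since brain tends to give about half the gain of the leaner kidney. Unless final sheet weights exist, she should repeat the exposures:

1. Weigh each clean, dry sheet on a microbalance to obtain m.
2. After equilibration, wipe, rinse briefly with water, dry and reweigh it. Its gain divided by m is f.
3. Calculate C = A / [m(1 + Kf)], where A is the blank-corrected amount and K is the congener's lipid/silicone partition coefficient, roughly 23 if unknown.
4. Rebuild each dolphin's ratio from the lipid-based values, K × C.

Evidence for typical gains is thin, so she should check her own with blanks and replicate sheets and report both versions of the factor.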